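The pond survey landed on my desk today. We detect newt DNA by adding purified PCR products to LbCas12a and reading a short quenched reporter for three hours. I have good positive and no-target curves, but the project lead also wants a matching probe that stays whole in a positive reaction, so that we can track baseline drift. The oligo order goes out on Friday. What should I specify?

The usual choice would be 2′-O-methyl or phosphorothioate throughout, but activated LbCas12a cuts both. Their fluorescence would rise, less than DNA's, and I would mistake enzyme activity for drift.

So I will specify locked nucleic acid (LNA) at all positions. Could I save money with just a few? That would suit steering a cut, but it only delays degradation, and I need none.

Since support is limited and labs disagree, the probe must earn its place. My challenge will use 50 nM each of Cas12a and guide, with and without 20 nM newt target, for four hours at 37 °C. LNA and plain DNA probes get separate wells at 200 nM. I will subtract the LNA probe's no-target signal from both its with-target signal and the signal of equimolar, identically labeled, fully digested DNA. The first difference divided by the second estimates cleavage, and should remain indistinguishable from zero while the DNA wells brighten.

I also want a gel time course at 500 nM probe, stopped for 10 minutes at 65 °C and resolved on 20 percent polyacrylamide with 8 M urea. Any shorter product fails it.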